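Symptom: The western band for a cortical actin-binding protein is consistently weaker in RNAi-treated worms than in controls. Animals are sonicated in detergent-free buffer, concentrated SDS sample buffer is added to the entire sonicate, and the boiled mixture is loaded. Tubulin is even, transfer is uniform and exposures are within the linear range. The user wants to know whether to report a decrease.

Action: Report the decrease. A weak band can mislead when a detergent-free homogenate is spun and only its supernatant is loaded, because treatment may change how much protein leaves with the pellet. In this preparation, the entire sonicate went into SDS, so membrane-bound and soluble protein both reached the gel. There is no discarded pellet to examine. Normalize each band to tubulin as usual, calculate the treated-to-control ratio across independent preparations, and present it with its uncertainty as a reduction in total protein.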